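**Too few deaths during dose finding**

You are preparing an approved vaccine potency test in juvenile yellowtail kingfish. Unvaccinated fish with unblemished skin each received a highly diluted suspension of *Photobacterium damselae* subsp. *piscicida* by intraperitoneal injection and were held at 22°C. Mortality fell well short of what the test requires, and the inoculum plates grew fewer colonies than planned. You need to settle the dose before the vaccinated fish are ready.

**Check the route.** Low mortality resists dose adjustment when intact kingfish are bathed briefly, apparently because few bacteria get through skin and mucus. That is when a small tail cut under anesthesia helps. Your fish were injected, so the inoculum was already past the skin, and a cut would only add injury. Mortality by this route follows dose, and the sparse plates point to underdosing.

**Titrate in the ordinary way.**

1. Recheck the dilution arithmetic and the injection volume.
2. Prepare a fresh tenfold series around the intended dose. Keep the low end in, because very few injected cells can be lethal.
3. Inject about 20 anesthetized, unvaccinated fish from the same cohort per dose, divided between two tanks. Plate each suspension to establish what they received.
4. Euthanize moribund fish, count them as deaths, and confirm infection by kidney culture and PCR.
5. Verify that losses climb with dose in both replicates, and adopt the dose producing roughly 60–80% mortality.

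Run the potency test with that dose and the same injection procedure.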